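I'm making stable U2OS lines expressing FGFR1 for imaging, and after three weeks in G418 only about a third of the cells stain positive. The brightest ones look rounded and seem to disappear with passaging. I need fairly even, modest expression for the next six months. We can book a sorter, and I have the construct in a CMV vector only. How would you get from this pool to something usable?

I'd sort for low to moderate expression now, since high FGFR1 appears to be selected against and G418 won't stop the drift. Detach without trypsin, stain live cells on ice with an antibody to the ectodomain or an extracellular tag, and set gates against parental U2OS. Collect a narrow, dim but clearly positive band, excluding the brightest 10 to 20%.

Re-sort after two or three weeks, and plate single cells into two or three 96-well plates too. Keep three clones with even staining, normal morphology and an FGF-responsive phospho-ERK signal. If live staining isn't possible, clone blind and screen by immunofluorescence.

Maintain G418, freeze plenty of early vials, and thaw afresh every six to eight weeks. If expression still fades, move to a doxycycline-inducible or PGK-driven lentiviral vector.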